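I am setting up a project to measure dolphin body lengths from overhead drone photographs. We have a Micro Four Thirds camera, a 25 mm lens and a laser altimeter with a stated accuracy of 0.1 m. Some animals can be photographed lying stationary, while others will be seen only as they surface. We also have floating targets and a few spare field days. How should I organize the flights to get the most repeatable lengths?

Your biggest decision is height, and I would begin at 45 m. It is tempting to go low for detail, but calculated length is proportional to measured height. Once tilt and faulty returns are included, that height may be uncertain by 0.3–0.4 m, which matters far more close to the water. For straight animals, expect a third to a half of the scatter you would get around 16 m, with little change in mean accuracy.

First, spend the spare days photographing a dolphin-sized target of known length at several heights, with independent hovers at each. Calibrate the lens, smooth spurious laser readings, and correct for tilt if the laser is rigidly mounted.

Second, compute (measured − true)/true for each hover, and take its mean and standard deviation at each height. Mark some pictures repeatedly to find your marking error in pixels, k.

Third, fit CV² = (s/H)² + (kpH/(fL))² + c². CV is that standard deviation, H is height, p is pixel pitch in your recording mode, f is focal length and L is target length, with all lengths in metres. The fit supplies effective height error s and height-independent variation c.

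Fourth, fly near H = √(Lfs/(kp)), staying within the heights you have tested and may legally use. Substituting the stated 0.1 m for s could put you at little more than half the right height.

Fifth, verify bias, spread and visible landmarks on fresh flights. My figures have a narrow evidence base, and wider lenses, smaller animals or better altimetry would favour flying lower.

The gain is less certain for your surfacing animals, where arching and vague landmarks leave scatter of several percent. Measure from blowhole to dorsal fin and convert with a regression suited to your population. This can still overestimate length, but tends to do so less than a fixed ratio.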